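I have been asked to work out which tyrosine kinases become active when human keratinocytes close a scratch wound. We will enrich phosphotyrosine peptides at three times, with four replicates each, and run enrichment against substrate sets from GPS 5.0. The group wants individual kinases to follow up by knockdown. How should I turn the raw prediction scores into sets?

To name individuals, I need sets that differ, and all I have for shaping them is a score threshold. A threshold controls confidence within a set, which says little about differences between sets. If many scorers agree on the best candidates and disagree mainly about the middling ones, raising the bar leaves me with their agreement.

My scorers are the GPS tyrosine models, and their sets do converge as the false-positive rate goes from 15% to 4%, even across families. Training on familiar sites might be responsible, though nobody has established that. If I reached for the strictest setting, one group of wound-responsive sites could light up several unrelated kinases, and we might knock down the wrong one.

So I will keep the unfiltered scores for known phosphosites and cut at 15%, 9% and 4%. For each version I will record site coverage and count kinases with a Jaccard index, shared sites over combined sites, of about 0.5 or more with another. I will also see whether widely catalogued sites collect extra kinases at 4%. I expect to use 15%, but the least overlap with workable coverage decides. Kinases still entangled will go forward as a group.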